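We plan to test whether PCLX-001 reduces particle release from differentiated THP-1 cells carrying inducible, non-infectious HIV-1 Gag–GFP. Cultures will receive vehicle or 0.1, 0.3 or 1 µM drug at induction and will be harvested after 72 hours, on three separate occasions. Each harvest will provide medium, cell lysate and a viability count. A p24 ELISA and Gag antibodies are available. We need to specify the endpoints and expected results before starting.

Make pelleted Gag the primary endpoint, and report ELISA results separately as "total supernatant p24". We predict that pelleted Gag will fall with dose while total p24 rises, perhaps to about three times vehicle. The ELISA detects soluble antigen as well as particles, and unassembled Gag apparently continues to leave cells. ELISA and lysate alone could therefore make an assembly block look like more efficient budding.

1. We will analyze doses that reduce clickable myristate analog incorporation while preserving viability. Dying cells release Gag, and toxicity may begin only slightly above the effective dose.
2. Medium will be cleared at 3,000 g for 10 minutes, with an aliquot retained for ELISA.
3. The remainder will be pelleted through 20% sucrose at roughly 120,000 g for one hour at 4°C. Equal proportions of every pellet will be blotted for Gag, together with the lysates.
4. Total, pelleted and cellular Gag will each be divided by the vehicle value from the same harvest. Missing bands will be reported as below detection.
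5. Lower pelleted Gag with steady cellular Gag will count as reduced particle release, whichever way the ELISA moves. An accompanying rise in total p24 will point to blocked assembly with soluble release.
6. Empty pellets will be checked by spiking treated medium with vehicle supernatant, which should restore the band. Adding 1% NP-40 before spinning will test whether pelleting depends on membranes.
7. Proteasome inhibition will test whether degradation explains the loss, although we expect no rescue. Imaging should show loss of Gag clusters colocalizing with CD81.

The predicted rise rests on one engineered, protease-deficient line. Soluble release is an inference and its route is unknown, so we will assay the layer above the cushion. We will not extend the prediction to primary macrophages, which may hold less Gag after treatment, or to myristoylation-site mutants or other assembly inhibitors.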